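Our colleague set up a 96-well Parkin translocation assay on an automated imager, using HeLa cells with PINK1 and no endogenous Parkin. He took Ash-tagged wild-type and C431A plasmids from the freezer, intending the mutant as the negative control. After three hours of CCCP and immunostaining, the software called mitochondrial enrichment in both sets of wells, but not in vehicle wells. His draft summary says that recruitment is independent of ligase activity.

That summary would credit Parkin itself with behavior supplied by its tag. Ash oligomerizes, letting inactive Parkin accumulate on scarce phospho-ubiquitin without the usual ubiquitination feedback, probably because each bound molecule brings others. Switching to GST would not help, since it dimerizes. He should rerun wild type and C431A with both Ash and HA tags, and judge the need for catalysis from the HA pair, where the mutant should be recruited poorly. Ash-C431A/A320R, with disrupted phospho-ubiquitin binding, should lose the enrichment and makes a better negative control.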